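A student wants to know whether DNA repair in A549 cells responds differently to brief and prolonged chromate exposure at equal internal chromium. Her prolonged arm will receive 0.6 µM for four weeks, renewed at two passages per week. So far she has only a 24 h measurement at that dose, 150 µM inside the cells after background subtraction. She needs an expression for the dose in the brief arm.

Intracellular concentration is C = M/(NV), where M is chromium amount, N is cell number and V is mean cell volume.

Suppose cells trap chromium at a constant rate u and grow at rate k. Then dC/dt = u − kC, giving C(t) = (u/k)(1 − exp(−kt)). With daily doubling, day one reaches half the plateau, which predicts 300 µM. Slower growth would raise that prediction.

However, nothing guarantees constant u across passages. Chronic A549 burdens can instead settle near a third of the first day's value, about 50 µM here, even when growth slows. The evidence is limited, and the roles of crowding, depletion and adaptation are unresolved.

The plateau must therefore enter the calculation as a measurement. She should pilot two weeks, checking weekly that C has levelled, with harvest density, medium volume and time since dosing fixed.

Acute burden is roughly proportional to dose D, so C = (150/0.6)D. Equating this with the background-corrected plateau P gives D = 0.6P/150. If P is 50 µM, D is 0.2 µM. She should then test 0.1, 0.2, 0.4 and 0.6 µM at the chronic density and interpolate.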